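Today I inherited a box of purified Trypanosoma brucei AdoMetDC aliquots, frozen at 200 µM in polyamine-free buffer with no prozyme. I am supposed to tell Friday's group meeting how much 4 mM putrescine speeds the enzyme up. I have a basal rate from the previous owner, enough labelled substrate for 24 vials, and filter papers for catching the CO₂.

Normally I would start the reactions with enzyme straight off ice, but that risks understating stimulation, because even millimolar putrescine seems to switch this protein on slowly. Instead I will keep 30 µM enzyme, with and without putrescine, capped at 37°C for two hours. Only then will I add warm substrate, holding putrescine constant, and take the ratio of blank-corrected rates. Basal activity reportedly survives this wait unchanged. Since the timing has thin support, I will sample earlier and later to confirm a plateau and a steady control.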